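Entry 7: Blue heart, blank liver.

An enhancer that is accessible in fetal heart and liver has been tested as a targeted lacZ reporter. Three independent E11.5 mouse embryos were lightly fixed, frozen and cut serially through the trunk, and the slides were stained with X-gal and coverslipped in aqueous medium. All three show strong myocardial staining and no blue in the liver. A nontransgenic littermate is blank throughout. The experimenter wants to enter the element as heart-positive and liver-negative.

Enter the result as planned, with heart positive in three of three embryos and liver positive in none, both assessed on sections.

A liver negative deserves suspicion when it comes from looking at an intact embryo. There, blue can escape notice or be assigned to the heart, probably because the liver has a strong colour of its own and lies immediately underneath. Such calls need sectioning, with xylene left out because it can dissolve the reaction product.

These embryos were cut before they were stained. The interior of the liver was exposed to the substrate and viewed directly, with no heart in the way. Freezing and aqueous mounting involved no xylene, and the blue myocardium shows that the reaction worked. Repeating the work in paraffin is unnecessary.

Complete the usual slide review, covering the sinusoidal erythroblasts as well as the hepatic cells, and record the stage and preparation. Replication already exceeds the two concordant embryos expected for targeted reporters. Open chromatin in liver is no reason to overrule the slides, because accessible elements often fail to drive a reporter.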